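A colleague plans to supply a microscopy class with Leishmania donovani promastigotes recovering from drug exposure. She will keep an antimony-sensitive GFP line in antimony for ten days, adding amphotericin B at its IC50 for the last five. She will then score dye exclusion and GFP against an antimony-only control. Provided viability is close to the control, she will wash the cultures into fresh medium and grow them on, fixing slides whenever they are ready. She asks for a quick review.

A good viability score gives false reassurance when bortezomib is the drug added to antimony. The arrested sensitive line then looks healthy, yet most of its cultures fail to regrow within three weeks. Adding FCCP later can produce the same mismatch. Amphotericin B also deserves attention when it is given together with antimony from the start, since that can reduce this line's recovery.

Her amphotericin B goes in at its IC50, and only after five days of antimony alone. On that schedule these promastigotes recover after washout. Near-control viability is therefore a fair reason to carry the cultures forward, and she has no need for a separate recovery pilot or a limiting dilution.

Her ordinary handling will do. She can wash at 1800 × g for 10 minutes, resuspend in drug-free growth medium at 26 °C and look weekly for motile cells. Fixing slides as the cultures become ready also accommodates any slow starters. I would approve the plan as written.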